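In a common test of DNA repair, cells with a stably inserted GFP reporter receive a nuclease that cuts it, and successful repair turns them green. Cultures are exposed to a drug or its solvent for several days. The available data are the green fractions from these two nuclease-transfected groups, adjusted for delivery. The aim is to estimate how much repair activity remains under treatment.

Every drug-treated culture also received nuclease, so nothing shows how much fluorescence the drug causes alone.

Approximate the observed signal as S = R + B, where R comes from repair of nuclease cuts and B arises without them. With d for drug and v for solvent, the measured ratio is (Rd + Bd)/(Rv + Bv). It approaches the desired Rd/Rv when both backgrounds are small. If Bd − Bv equals Rv − Rd, it equals one despite real inhibition, however many replicates are averaged.

Hence B must be measured for each drug and reporter, by omitting nuclease at identical dose and duration. Often it will be unchanged, and the usual comparison serves. An appreciable rise confounds the result, and S − B is only approximate because additivity was an assumption.

The remedy is to bypass the inserted cassette using non-replicating plasmids cut beforehand. Define F as positive count times mean intensity, divided by that product for a transfection marker. Intact plasmids under the same treatment correct for expression, giving percent repair = 100 × F(cut)/F(intact). Compare treatments at 24 hours, treating the outcome as indirect evidence about chromosomal repair.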